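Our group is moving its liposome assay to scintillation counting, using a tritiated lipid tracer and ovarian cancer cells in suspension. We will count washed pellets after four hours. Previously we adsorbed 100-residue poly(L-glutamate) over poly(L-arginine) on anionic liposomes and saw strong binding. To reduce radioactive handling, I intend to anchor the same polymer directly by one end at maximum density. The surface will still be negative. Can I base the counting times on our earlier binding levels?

No, because net counts could fall roughly a hundredfold. Your layered coating can give about ten times the association of bare liposomes, while dense end-anchoring can mask the surface and give about a tenth, even at similar charge. Those figures are known for only one ovarian line. First count pellets exposed to bare, layered and anchored particles at one nonsaturating dose. Subtract blanks, divide by specific activity, and express each relative to bare before choosing a format and counting time. Do likewise for other polymers, since anchoring sometimes enhances uptake, as with hyaluronan in CD44-rich liver cancer cells.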